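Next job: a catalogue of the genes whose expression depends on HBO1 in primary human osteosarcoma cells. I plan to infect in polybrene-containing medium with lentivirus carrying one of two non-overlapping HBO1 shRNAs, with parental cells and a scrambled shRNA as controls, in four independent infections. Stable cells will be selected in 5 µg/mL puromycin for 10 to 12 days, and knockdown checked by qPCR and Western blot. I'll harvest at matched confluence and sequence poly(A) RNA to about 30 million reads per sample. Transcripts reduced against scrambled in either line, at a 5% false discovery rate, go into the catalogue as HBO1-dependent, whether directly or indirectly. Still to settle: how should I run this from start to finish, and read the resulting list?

Let's follow a transcript into this catalogue. It could fall because HBO1 is gone, or because one hairpin represses other RNAs through its seed sequence, as a microRNA would. Those off-target effects commonly touch tens to hundreds of transcripts, enough to form a substantial part of our list. Scrambled has a different seed, so it cannot control for them, and confirming HBO1 knockdown doesn't exclude them. They also recur in all four infections and pass the false discovery threshold, because they are real expression changes. By accepting a decrease in either line, we collect both hairpins' off-targets and discard the protection that two hairpins offer.

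We might also worry that 10 to 12 days allows secondary changes, such as slower cycling. It does, but our definition includes indirect dependence, so that is acceptable. Selection could also favour cells with weak knockdown, which we can check by measuring protein at harvest.

So we keep the experiment and change the entry rule. We confirm that the hairpins have different seeds, infect at matched, modest multiplicity, and select alongside an uninfected kill control. We give all cultures the same brief recovery without puromycin, harvest at matched confluence, verify knockdown, and prepare libraries in balanced batches. We then test each hairpin separately against scrambled, with infection batch in the model, using parental cells to flag effects of transduction and selection.

Our catalogue should contain transcripts significantly reduced by both hairpins. Single-hairpin hits stay provisional, since some will reflect unequal knockdown and others off-target repression. We can check them for a matching trend with the other hairpin and for seed matches in their 3′ UTRs. Key genes merit rescue with shRNA-resistant HBO1. We read the shared list as genes whose relative expression depends, directly or indirectly, on HBO1 in these cells.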